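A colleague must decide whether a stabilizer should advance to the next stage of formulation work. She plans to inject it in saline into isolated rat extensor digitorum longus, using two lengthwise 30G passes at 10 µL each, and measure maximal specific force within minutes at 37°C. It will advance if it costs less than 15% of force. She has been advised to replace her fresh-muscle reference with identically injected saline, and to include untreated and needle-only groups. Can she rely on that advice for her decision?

Yes. Identically injected saline is a valid reference because it carries the same procedural loss as the stabilizer group. That loss is about 30% of maximal specific force and occurs even with dry passes. It is twice her allowed margin, so a fresh-muscle reference would be expected to fail a completely harmless stabilizer.

The controls account for the loss without restoring any force. She should plan for saline-injected muscles to reach about 0.7 times her uninjected value, and proceed as follows.

1. Randomize muscles among untreated, needle-only, saline and stabilizer groups, with the same interval before testing.

2. Fix the number, length and direction of the passes, along with how the muscle is held. The comparison depends on treating the injected groups alike.

3. Measure tetanic force at 100–200 Hz and divide by cross-sectional area. Testing only at 1 or 60 Hz could overlook damage.

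4. Subtract needle-only from untreated force to document the procedure's cost. Subtract saline from needle-only force for the fluid's cost, which should be undetectable at this volume.

5. Calculate the stabilizer's percentage cost as 100 × (1 − stabilizer mean/saline mean), with a confidence interval.

Should she need a stronger preparation, she can add a handling-only group before the main work, gripping and positioning muscles without piercing them. If that alone weakens them, gentler handling is the first thing to try. Otherwise, she can try fewer or shorter passes. Neither change is guaranteed to recover force, and her present decision requires neither.

She should advance the stabilizer if the interval for its cost against saline lies below 15%, reject it if the interval lies above 15%, and run a larger experiment if the interval spans that limit.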